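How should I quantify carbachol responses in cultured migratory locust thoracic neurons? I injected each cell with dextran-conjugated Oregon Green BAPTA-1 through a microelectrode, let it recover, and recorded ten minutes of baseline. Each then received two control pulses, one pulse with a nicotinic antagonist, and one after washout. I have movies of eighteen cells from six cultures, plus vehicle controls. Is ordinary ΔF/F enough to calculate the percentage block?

Yes, ordinary ΔF/F suits these recordings. Cultured locust neurons cause trouble when they are bulk-loaded with certain AM ester dyes, which they quickly sequester and expel. That is when you would start with Cal-520 AM and validate the loading with an ionophore. You injected a dextran conjugate, which goes directly into the cytosol and is well retained there. Keep your indicator and analyze the movies as usual.

1. Correct any movement, then draw a region over each soma and another over nearby cell-free background.

2. Subtract the background from the somatic signal in every frame to obtain F.

3. Average a quiet stretch of the initial baseline to obtain F₀, avoiding spontaneous transients. Calculate ΔF/F = (F − F₀)/F₀.

4. For each pulse, subtract the ΔF/F just before the stimulus from the peak ΔF/F. Use the same time windows throughout, so that the conditions are measured alike.

5. Check that the two control amplitudes are similar and that the trace returns to baseline between pulses. Apply the same quality criteria to antagonist and vehicle recordings.

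6. Calculate percentage block for each cell as 100 × (1 − antagonist amplitude/mean control amplitude). Do the equivalent calculation for vehicle cells, which shows how much change comes from time and repeated stimulation.

7. Express the washout amplitude as a percentage of the mean control amplitude. Recovery supports reversible block, although some antagonists wash out slowly.

8. Compare antagonist with vehicle using culture means, or use a mixed model with culture as a random effect. Plot the individual cells and report the difference with its confidence interval.

Describe the result as a reduction in the calcium fluorescence response, since that need not be proportional to the fraction of receptors blocked.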